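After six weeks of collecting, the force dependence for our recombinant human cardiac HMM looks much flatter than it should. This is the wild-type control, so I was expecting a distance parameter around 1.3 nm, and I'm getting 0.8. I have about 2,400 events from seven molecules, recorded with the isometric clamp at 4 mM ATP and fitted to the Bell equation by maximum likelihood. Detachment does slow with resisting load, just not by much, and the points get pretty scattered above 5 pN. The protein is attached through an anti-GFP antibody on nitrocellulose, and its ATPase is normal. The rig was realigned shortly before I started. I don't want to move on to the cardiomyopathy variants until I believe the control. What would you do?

I'd pause collecting, reanalyze the existing recordings and check the force calibration. My first suspect is missed short events, if your likelihood doesn't already allow for them, followed by split attachments and the realignment.

1. Correct for dead time. At 4 mM ATP, many low-load attachments are too brief to detect, which flattens the curve. With an unloaded rate of 70 per second, ignoring a 15 ms cutoff can turn 1.3 nm into roughly 0.8. Keep events above a conservative cutoff and fit duration minus cutoff. The result should hold as you raise it.

2. If you detect by covariance, look for event boundaries inside continuous force plateaus. Under feedback, brief covariance spikes can register as detachments, cutting long attachments short and flattening the curve. If you see this, merge across gaps that are both shorter than twice the covariance window and show no return of motor-bead force to baseline. Do it before applying the cutoff or measuring forces. The gap limit is a working rule, so vary it and compare with the unmerged fit.

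3. Recalibrate both traps. Forces overestimated about 1.6-fold would explain the whole difference. Make sure the script isn't using constants from before the realignment, and compare power spectrum and drag calibrations at your working height. Detached stretches recorded with feedback off may let you rescale the old data.

4. Refit below 4 to 5 pN. Scatter above that may just reflect few events, but a second detachment pathway would flatten the fit. If the distance rises, inspect the high-force traces. Add a second component only if the lifetimes at similar force need it.

5. Fit each molecule separately and bootstrap by molecule. With seven, the interval may be much wider than the pooled fit suggests. Look for an outlier with stepped plateaus or nonspecific sticking, and dilute the HMM if you find multiple motors.

6. Check the clamp's response. If the rise takes much of an event, the plateau overstates the load experienced. Fit using the force history, and increase pretension and retune the gain next time.

If 0.8 nm survives, run three to five molecules of a previously characterized cardiac myosin on the same rig. A flat result there points to the measurement, while a normal one points to your construct or its attachment, which solution ATPase doesn't test mechanically. If the reference is normal and a second HMM prep repeats 0.8, accept it and run the variants interleaved with wild type.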